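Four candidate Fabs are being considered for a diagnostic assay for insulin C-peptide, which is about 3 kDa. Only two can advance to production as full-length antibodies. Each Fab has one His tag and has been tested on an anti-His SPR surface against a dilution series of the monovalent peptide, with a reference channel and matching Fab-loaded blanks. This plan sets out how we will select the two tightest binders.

Ranking will wait until each candidate's double-referenced curves have been examined. Peptide binding may itself strip Fab from the surface, which antigen-free blanks cannot capture. A 1% loss offsets about a sixth of the maximum C-peptide signal, so routine global fits could misorder the candidates.

A candidate will be flagged if association turns downward or tails fall below zero more strongly at higher concentrations, once reference binding is excluded. Unflagged candidates will receive global 1:1 fits.

For flagged candidates, we will end association before the decline, fit R = Req × (1 − exp(−kobs × t)), and take ka as the slope of kobs versus molar concentration. We will separately fit the post-injection decay to R = A × exp(−kd × t) + offset, placing no bound on the offset. Candidates will be ranked by KD = kd/ka, lowest first.

Neither the explanation nor the remedy is firmly established. If the leading pair changes with different windows or without the top concentration, selection will await biotin capture measurements. Both winners will be remeasured as full-length antibodies, since affinity can change with format.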